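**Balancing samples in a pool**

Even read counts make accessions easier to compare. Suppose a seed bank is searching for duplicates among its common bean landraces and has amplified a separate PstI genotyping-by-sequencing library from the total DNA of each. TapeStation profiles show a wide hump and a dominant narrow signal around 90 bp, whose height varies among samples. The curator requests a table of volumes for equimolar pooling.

Volumes calculated from total concentration would shortchange samples with the strongest narrow signal. Though easily mistaken for dimer, it most likely arises from mitochondrial DNA and suppresses library yield. Rebuild the libraries before pooling. Release organelle DNA from ground tissue with buffered 0.5% Triton X-100, and keep only the nuclear pellet. Then combine annealing and extension at 72°C, using sufficiently long Illumina primers, to destabilize partial matches. Because mispriming is only inferred, verify that the signal falls in unselected libraries. Calculate volumes from molarity between 200 and 500 bp.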